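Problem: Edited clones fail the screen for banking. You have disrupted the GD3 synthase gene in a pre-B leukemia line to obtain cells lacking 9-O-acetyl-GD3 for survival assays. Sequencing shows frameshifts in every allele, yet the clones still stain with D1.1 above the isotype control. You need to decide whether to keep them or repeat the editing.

Keep the clones while you test their lipid extracts by mass spectrometry or thin-layer immuno-overlay, avoiding alkali and including parental cells. Bank those lacking the ganglioside. Staining cannot settle this, because D1.1 and related antibodies also bind numerous pre-B leukemia proteins. Blot parental and edited lysates with D1.1, since protein-bound 9-O-acetyl sialic acid can withstand SDS-PAGE and transfer. Look for bands around 100 kDa, attributed to sialylated nucleolin, and 75 kDa, although your line may differ. Persisting bands would make protein a plausible source of the remaining stain.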